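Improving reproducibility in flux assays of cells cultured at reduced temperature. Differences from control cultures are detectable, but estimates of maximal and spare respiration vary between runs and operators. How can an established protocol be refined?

Start with the uncoupler step, since spare respiration inherits its errors.

- Titrate FCCP for each culture and assay temperature using single-use aliquots, or try BAM15 for its broader plateau.
- Measure maximal respiration in parallel wells without oligomycin, which can suppress it.
- Inspect raw oxygen traces. If they flatten during measurements, use fewer cells, shorter measurements and longer mixing.
- Fix the assay temperature, medium pH, substrates and equilibration time (about 90 minutes at assay temperature). In cool-adapted adipocytes, assaying at 37°C can shrink the reserve and mask a higher maximum, so check your cells by running both groups at both temperatures.
- Standardize washing and residual volume, then normalize to nuclear counts.

Include 37°C controls in every run, and agree on calculation and exclusion rules beforehand. To locate remaining variation, have two operators each prepare half of one plate, then swap halves next time.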